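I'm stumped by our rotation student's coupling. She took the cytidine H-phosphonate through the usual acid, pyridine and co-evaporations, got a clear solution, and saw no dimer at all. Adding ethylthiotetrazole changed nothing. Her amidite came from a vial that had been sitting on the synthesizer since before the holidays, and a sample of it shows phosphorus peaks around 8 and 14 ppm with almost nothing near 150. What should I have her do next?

Have her repeat it with fresh amidite, because that vial has hydrolyzed. Active amidite appears near 150 ppm, while the peaks at 8 and 14 ppm are typical hydrolysis products that no activator will rescue.

- Check the new amidite by phosphorus NMR in dry CD3CN, since acidic CDCl3 can degrade it.
- Prepare the H-phosphonate as before, with three co-evaporations from acetonitrile containing under 30 ppm water.
- Add 1.3 to 1.5 equivalents of freshly dissolved amidite under argon. The pyridinium salt from detritylation serves as the activator.
- After ten minutes, look for phosphite triester near 140 ppm before oxidizing.

If the 8 and 14 ppm peaks dominate again, the mixture is wet, so replace the solvents and dry it again. Keep the failed reaction, as her cytidine H-phosphonate is probably recoverable.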